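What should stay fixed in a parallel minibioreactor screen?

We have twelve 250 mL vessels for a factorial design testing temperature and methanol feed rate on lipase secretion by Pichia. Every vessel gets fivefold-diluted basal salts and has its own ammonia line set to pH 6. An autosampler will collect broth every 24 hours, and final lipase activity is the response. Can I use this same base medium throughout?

Yes, once you add roughly 5 g/L ammonium chloride to the shared batch, ahead of pH adjustment and inoculation.

Those ammonia lines deliver only when the broth turns acidic. With a fifth of the phosphoric acid to neutralize, each vessel begins with around 70 mM ammonium, whatever its size. Unsupplemented cultures can lose all their secreted protein to a sudden bout of proteolysis, which a 24-hour interval can miss entirely. Your model would then treat destroyed lipase as an effect of temperature or feed on secretion.

Reprogram the sampler to draw every few hours from glycerol feeding onward, keeping the volumes small. Track ammonium, dose more before any vessel runs dry, and compare intact lipase on reducing gels alongside activity. Your densest cultures may need a larger supplement.

The starvation mechanism is conjecture, and the dose comes from experience with few proteins. Spare vessels run with and without it would test the benefit for your lipase. If you purify by ion exchange, allow for about 12 mS/cm of added starting conductivity.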